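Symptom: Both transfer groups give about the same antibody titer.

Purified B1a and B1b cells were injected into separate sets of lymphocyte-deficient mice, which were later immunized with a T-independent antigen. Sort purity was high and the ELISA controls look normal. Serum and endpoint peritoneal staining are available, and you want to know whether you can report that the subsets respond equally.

Find out what each mouse ended up carrying. B1a recipients can accumulate B1b cells, masking a difference even after normalization to total B cells. Gate B1 cells without CD5, split them by CD5, and multiply each subset's fraction of live cells by the live lavage count. Plot specific IgM against each number, looking within groups too. Titers that track B1b numbers in both groups implicate CD5-negative cells, unless total B1 number predicts them just as well. Support is limited and laboratories disagree, so verify the mixing yourself. If phenotypes held, keep the group comparison.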